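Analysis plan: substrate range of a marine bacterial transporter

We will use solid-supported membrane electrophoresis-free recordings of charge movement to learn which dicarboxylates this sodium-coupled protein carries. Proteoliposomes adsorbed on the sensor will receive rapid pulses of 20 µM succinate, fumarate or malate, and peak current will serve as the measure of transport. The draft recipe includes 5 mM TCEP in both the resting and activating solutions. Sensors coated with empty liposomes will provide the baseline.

No compound will be scored as a non-substrate until the buffer has been validated. TCEP is a flexible tricarboxylate that can inhibit a dicarboxylate transporter despite being larger than its substrates, so the draft recipe risks baseline currents for all three compounds. Putting TCEP in both solutions limits exchange artefacts, but leaves the protein exposed throughout.

We will first record responses without reductant. On the same sensor, we will then test 0.1, 0.5 and 5 mM TCEP, followed by a washout and 5 mM β-mercaptoethanol. All solutions will have matched final pH, sodium and potassium.

Remaining activity will be calculated as the blank-corrected current with additive divided by the blank-corrected current without it. Recovery after washout will distinguish inhibition from sensor rundown, and the β-mercaptoethanol condition will show whether reduction itself matters.

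The main screen will use no reductant unless one is needed, in which case its activity ratio must equal one within replicate error. We expect 0.5 mM TCEP or less to qualify, but the evidence across transporters is thin, so our own ratios will govern the choice.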